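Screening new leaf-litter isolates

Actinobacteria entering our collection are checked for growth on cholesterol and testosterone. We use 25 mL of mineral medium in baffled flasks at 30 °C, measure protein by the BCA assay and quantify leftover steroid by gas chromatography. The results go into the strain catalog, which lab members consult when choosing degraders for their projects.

1. Give every isolate each steroid in three ways: carrier-free, with methyl-β-cyclodextrin and with tyloxapol. Any single preparation can miss a degrader, and one carrier does not substitute for the other. Make no exceptions for higher solubility or success on the other steroid, since neither predicts what a pair needs.

2. Begin at 0.5–1 mM steroid, using 0.5–1.5% cyclodextrin or 0.05–0.5% tyloxapol. Verify tolerance on a known substrate, because inhibition would mimic inability.

3. Prepare steroid-free cultures and uninoculated steroid flasks for each preparation. These expose growth on the carrier and nonbiological losses.

4. Subtract steroid-free protein to obtain net growth. Extract entire cultures so that undissolved steroid is counted, and check for metabolites. Removal equals 1 − (culture steroid ÷ uninoculated steroid).

5. Rerun negatives all three ways with a second, usable substrate, because some strains remove steroid only when otherwise fed.

6. Catalog sole-carbon use when any unsupplemented preparation reproducibly gives both growth and removal. Otherwise enter removal only, transformation or not detected. Always list the conditions, so that others can repeat them.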